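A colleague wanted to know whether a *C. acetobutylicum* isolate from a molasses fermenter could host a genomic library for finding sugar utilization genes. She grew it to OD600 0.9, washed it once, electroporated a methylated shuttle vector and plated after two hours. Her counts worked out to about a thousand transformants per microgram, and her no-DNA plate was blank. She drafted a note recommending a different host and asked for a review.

Rejecting the isolate now would blame the strain for a number that the preparation could explain. Even the type strain can perform this poorly when harvested near OD600 1, whereas a procedure based on early exponential cells may do orders of magnitude better. That procedure rests on narrow evidence from the type strain and has had mixed success in other labs, so she should test it on hers.

The main job is to compare a harvest at OD600 0.2–0.25 with harvests near 0.5 and 0.9. Final cell concentration must match, as must recovery time, since cells dividing in recovery add colonies. The early preparation goes as follows.

1. Grow overnight serial dilutions anaerobically in 2×YTG at 37°C. Inoculate 310 mL with 10 mL of one still in vigorous growth.
2. Stop at OD600 0.2–0.25. Obtain any extra cells from extra volume, never from extra time.
3. Spin in six tubes for 10 minutes at 5,000 × g and 4°C.
4. Wash each pellet with 40 mL, then 15 mL, of ice-cold anaerobic 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ at pH 7.4. Combine into two tubes for the final spin.
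5. Take up in 1.6 mL total, or 1/200 of the culture volume, and bring to 10% DMSO. Denser harvests need proportionally more buffer.
6. Hold 590 µL with at least 10 µg of Φ3T I-methylated vector on ice for two minutes in a chilled 4 mm cuvette. Pulse at 2.0 kV, 25 µF and infinite resistance.
7. Add 1 mL of warm 2×YTG, move into a further 9 mL and allow at least four hours at 37°C.
8. Spin at room temperature, resuspend in 0.5 mL and plate a tenfold series on selective clostridial growth medium.

She should divide each count by both the micrograms used and the fraction plated. If every density stays near 10³, she should confirm that the methylation protects DNA in this isolate before changing hosts.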